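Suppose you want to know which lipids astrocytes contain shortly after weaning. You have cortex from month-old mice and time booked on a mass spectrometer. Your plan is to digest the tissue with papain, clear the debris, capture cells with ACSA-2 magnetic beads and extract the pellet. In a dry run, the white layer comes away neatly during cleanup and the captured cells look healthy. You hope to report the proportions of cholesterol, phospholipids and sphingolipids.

Losing that white layer gets rid of much loose myelin, but living oligodendroglia stay in the suspension. Many then follow astrocytes onto the magnet, most likely because they too have ATP1B2, the protein ACSA-2 binds. Your pellet could hold little more than half astrocytes and about a third O4-positive cells. Those cells are rich in galactosylceramide and sulfatide, which you would wrongly assign to astrocytes. Another round of selection is unlikely to shake them off.

The remedy lies in the order of operations. You catch the O4-positive cells on their own beads while the astrocytes are still unlabelled.

Confirm the amounts against your kit; mine suit ten million cells or fewer. Keep everything in chilled PBS containing 0.5% BSA, label at 2–8°C, and centrifuge for 10 minutes at 300 × g.

First, combine enough cortices for your assay, digest them, and clear both debris and red cells. Second, give the cells 10 minutes in Fc block and 15 with anti-O4 beads at the supplier's dose. Third, wash, pellet and apply them in 500 µL to a rinsed MS column in the magnet, following with three 500 µL rinses. Save all the liquid that drips out. That is your sample.

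Fourth, pellet it and incubate for 15 minutes in 100 µL containing 10 µL of ACSA-2 beads. Fifth, wash, pellet, and load and rinse a new column in the same way. This time you want the bound cells, so lift the column off the magnet and flush with 1 mL. Repeat on one more column. Finally, set some cells aside for staining, wash the rest free of albumin and extract.

You can anticipate about 85% astrocytes, though the evidence is slender. Test it by depleting only half of a practice digest and comparing cell recovery, viability, ACSA-2 and O4. Deplete again if O4-positive cells greatly exceed 5–10% of live singlets. Some will remain regardless, so be cautious about calling any typical myelin lipid astrocytic.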